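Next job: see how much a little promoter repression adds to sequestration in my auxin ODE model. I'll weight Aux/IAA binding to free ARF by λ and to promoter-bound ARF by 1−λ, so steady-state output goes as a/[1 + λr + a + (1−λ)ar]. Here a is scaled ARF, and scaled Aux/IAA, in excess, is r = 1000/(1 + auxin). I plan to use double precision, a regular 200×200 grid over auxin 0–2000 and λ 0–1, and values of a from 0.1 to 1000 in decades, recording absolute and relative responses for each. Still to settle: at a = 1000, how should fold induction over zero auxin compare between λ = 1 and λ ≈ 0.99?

Fold induction should be about six times larger at λ ≈ 0.99, reaching roughly 12-fold at auxin 2000, against 2-fold at λ = 1.

Write the denominator as 1 + a + cr, where c = λ + (1−λ)a. At a = 1000, c is 1 for pure sequestration and 10.99 at λ = 0.99. The 1% weight on promoter repression is multiplied by a, so it contributes about ten times as much as sequestration.

At zero auxin, r = 1000. Output is 1000/2001 ≈ 0.50 for λ = 1, and 1000/11991 ≈ 0.083 for λ = 0.99. At auxin 2000, r ≈ 0.5, and the outputs are about 0.999 and 0.994. Almost all the gain therefore comes from lowering the basal level. Absolute response rises too, from about 0.50 to 0.91.

A jump that large at the edge of the map could look like a numerical artefact, but the values above come straight from the formula. The denominator is a sum of positive terms of modest size, and double-precision rounding is many orders of magnitude below the effect. The grid only chooses where that smooth function is sampled. With a λ spacing of 1/199, the last three points are 1, about 0.995 and about 0.990, giving roughly 2-, 7- and 12-fold. The steep edge is real model behaviour, and a finer grid would just fill in a nearly straight line.

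Across the other values of a, the same step in λ should roughly double fold induction at a = 100, add about 9% at a = 10, do nothing at a = 1, and lower it by about 1% at a = 0.1. I'll run the grid as planned and expect a little promoter repression to matter most where ARF is abundant enough to saturate the promoter despite sequestration.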